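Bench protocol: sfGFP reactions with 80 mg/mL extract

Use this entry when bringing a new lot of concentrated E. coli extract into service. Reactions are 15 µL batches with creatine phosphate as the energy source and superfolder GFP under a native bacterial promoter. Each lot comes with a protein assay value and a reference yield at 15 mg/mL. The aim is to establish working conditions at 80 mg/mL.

1. Leave NTPs out of the premix. Denser extract requires more, and the standard dose can cost most of your yield.
2. Add them at 1×, 2× and 3× (1×: 1 mM each ATP/GTP, 0.67 mM each CTP/UTP). Two- to threefold usually recovers much of the loss.
3. Run this series at both 80 and 15 mg/mL, but choose from the former, because high NTPs inhibit the reference reaction.
4. Retune magnesium afterward, since NTPs bind it. Magnesium alone is insufficient.
5. Confirm on a second day, as these doses are only starting points.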